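Sequencers who get two segments from one environmental DNA clone usually assume a single insert with a gap. It may be two unrelated inserts, whose separating vector copies were merged during assembly and then trimmed away. An object can survive routine cleanup looking single while still containing several units.

**Counting vesicles in trains**

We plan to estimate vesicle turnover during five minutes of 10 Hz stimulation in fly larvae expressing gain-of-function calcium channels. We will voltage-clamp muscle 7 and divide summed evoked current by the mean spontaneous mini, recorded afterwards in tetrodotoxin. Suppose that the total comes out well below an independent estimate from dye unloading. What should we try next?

Question the unit, because a composite mistaken for one item makes every tally run low. The mini corresponds to the clone, and tetrodotoxin to the cleanup: it removes giant events, but mutant minis stay inflated, probably by multivesicular release. Turnover would be understated and the dye wrongly blamed. Calcium-free saline leaves the same problem. We cannot read through a mini as long reads do a clone, so obtain single vesicles another way.

1. Omit tetrodotoxin and stimulate well above threshold.
2. Starting near 0.14 mM, lower calcium until about 80% of stimuli fail. Titrate every genotype separately.
3. Collect about 100 successes at the expected latency.
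4. Find the first amplitude peak above the failures, and check that it holds at still lower calcium.
5. Recalculate turnover with that peak as quantal size.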